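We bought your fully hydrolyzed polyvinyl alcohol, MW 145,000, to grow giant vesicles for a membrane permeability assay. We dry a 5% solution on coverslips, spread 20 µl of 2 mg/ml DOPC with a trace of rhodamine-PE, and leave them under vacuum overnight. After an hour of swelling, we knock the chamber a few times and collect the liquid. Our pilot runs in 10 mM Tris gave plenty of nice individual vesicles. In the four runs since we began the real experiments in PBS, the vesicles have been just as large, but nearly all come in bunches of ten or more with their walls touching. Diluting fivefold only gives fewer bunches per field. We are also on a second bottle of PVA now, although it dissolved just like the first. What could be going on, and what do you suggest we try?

The likeliest cause is knocking a crowded film in PBS. In dilute Tris, DOPC vesicles grow as separate spheres, but at physiological salt they form packed, attached domes that knocking releases in bunches. Dilution won't separate them afterward.

- Cut the lipid from 40 µg to about 5 µg so vesicles grow apart. Start with 5 µl of 1 mg/ml, spread evenly over a 22 mm circle.
- Instead of knocking, gently pipette 200 µl up and down just above the surface, then transfer with a cut tip. Avoid sonication, which damages vesicles.
- Check that your PBS is free of calcium and magnesium, which promote adhesion.

The new bottle is an unlikely culprit. To check, run your current protocol with it side by side in Tris and PBS. Bunches only in PBS implicate the buffer, while bunches in both justify trying another lot.

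If clumping persists, add 5 mol% DOPG for repulsion or, more reliably in salt, 2 mol% PEG2000-DSPE as a spacer. Keep this composition in all permeability controls. Alternatively, if your assay allows, replace most of the salt with isosmotic sugar.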